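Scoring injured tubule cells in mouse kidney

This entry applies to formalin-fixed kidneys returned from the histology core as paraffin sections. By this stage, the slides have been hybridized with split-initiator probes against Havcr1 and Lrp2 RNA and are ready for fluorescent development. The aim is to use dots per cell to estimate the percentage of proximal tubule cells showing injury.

1. Plan HCR amplification at 6 nM per hairpin. This choice matters most, because the customary 60 nM can generate nonspecific dots overnight and make healthy cells score as injured.
2. Pilot 6, 20 and 60 nM on neighboring sections, including a probe-free control at each level. Adopt the lowest that retains Lrp2 detection in healthy proximal tubules. Support for 6 nM comes from a single laboratory and may not extend to kidney.
3. Heat hairpins individually to 95 °C for 90 seconds, then rest them for 30 minutes in darkness so that they fold properly.
4. For ten slides, add 2 µL of each of four 3 µM stocks to 992 µL of amplification buffer. Batching avoids inaccurate small volumes.
5. Incubate 100 µL per slide for 12 to 16 hours at room temperature, protected from light. Cutting the time would weaken true dots against kidney autofluorescence.
6. Wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes to remove free hairpins. Counterstain and quench.
7. Use the counts only to classify cells, since they are unvalidated as molecule numbers.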